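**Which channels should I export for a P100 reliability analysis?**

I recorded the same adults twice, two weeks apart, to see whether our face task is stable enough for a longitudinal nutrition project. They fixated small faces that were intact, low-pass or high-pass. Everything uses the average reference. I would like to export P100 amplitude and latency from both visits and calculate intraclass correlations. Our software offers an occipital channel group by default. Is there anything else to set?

**Best answer**

Change the group to PO7 and PO8, exported individually for every condition. Small high-pass faces at fixation can drive O1, Oz and O2 negative during the P100. A peak finder may then return a boundary or rebound on both visits, giving you repeatable numbers that are not P100 measurements.

Not every lab sees this, so check your recordings. Display all five channels by condition and visit, alongside maps around 100 ms, and require a positive peak in each case at any site you use. Collapsing conditions can bury the inversion.

Also set a shared window, initially 60 to 140 ms and longer if any peak approaches the end. There is no agreement on whether high-pass peaks are earlier, later, bigger or smaller.

Export each person's highest local maximum, verifying that it precedes the N170 at P7/P8. Flag absent peaks and inspect their polarity. If picks hug the boundary, widen the window everywhere and export again. Then calculate your correlations for each condition and hemisphere.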